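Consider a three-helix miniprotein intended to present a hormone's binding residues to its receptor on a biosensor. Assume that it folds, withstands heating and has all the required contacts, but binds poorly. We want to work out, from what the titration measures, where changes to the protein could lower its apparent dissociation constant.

If a fraction f of molecules holds the binding shape, the competent concentration is f times the total, so Kd(apparent) = Kd(competent)/f. Melting reports folding, which does not fix f. Any crosslink raising f would therefore help, wherever it sits.

This explanation is untested, but the effect is real: in one three-helix design, a distant scaffold-only disulfide improves apparent affinity over tenfold, beating motif-adjacent pairs, with the parent melting near 70°C.

Hence, distribute single disulfides across the bundle, including one joining the motif-bearing helices' far ends. Titrate every purified monomer and keep the tightest.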